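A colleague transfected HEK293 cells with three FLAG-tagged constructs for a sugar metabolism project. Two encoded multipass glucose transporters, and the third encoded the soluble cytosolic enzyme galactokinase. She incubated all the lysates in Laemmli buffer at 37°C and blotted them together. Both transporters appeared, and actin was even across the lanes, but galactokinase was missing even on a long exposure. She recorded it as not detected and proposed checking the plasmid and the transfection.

Her plan is sound. A blank lane deserves a second look at sample temperature when the missing protein is very hydrophobic and spans the membrane several times. Such a protein can become undetectable after treatment at just 37°C, probably by aggregating, while other transporters on the same gel look normal. Had a transporter been missing, the next step would have been a fresh lysate kept at room temperature.

Here, however, the missing protein is galactokinase. It has no membrane-spanning helices, and soluble enzymes generally tolerate warming or boiling in SDS. Sharing a gel with transporters gives it no need for their special handling, so a room-temperature repeat should not hold up her checks.

She should sequence the plasmid, confirming the start codon and that the tag is in frame with no intervening stop. She should then check the DNA concentration and repeat the transfection with a fluorescent marker. If those are satisfactory and the band is still absent, she can measure the transcript. Her notebook entry can stand as written.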